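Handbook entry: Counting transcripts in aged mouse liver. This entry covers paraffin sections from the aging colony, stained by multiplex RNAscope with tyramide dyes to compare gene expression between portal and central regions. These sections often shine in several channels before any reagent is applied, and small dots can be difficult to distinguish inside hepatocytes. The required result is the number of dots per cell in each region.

1. Pretreat normally, including the kit's peroxide block, which serves a separate purpose from photobleaching.
2. Complete hybridization and AMP1–3 before bleaching. This order matters most. Earlier bleaching impairs staining, probably through alkaline RNA damage, whereas finished amplification trees still yield countable dots.
3. Rinse in PBS, then lay the slides in a clear dish of fresh PBS with 4.5% hydrogen peroxide and 24 mM sodium hydroxide. Illuminate on a white lightbox for 30 minutes to reduce autofluorescence while there are no dyes to harm.
4. Wash well with sterile deionized water and then wash buffer, because residual bleach may inhibit HRP.
5. Apply HRP reagent, fluorophore and blocker channel by channel. Add any antibodies, counterstain and mount.

This order rests on limited observations in human kidney tumors, so validate it for liver first. Image neighboring Ppib and dapB sections, with and without bleaching, at fixed settings. Look for reduced background, preserved Ppib counts and essentially no dapB signal. Bleach more briefly if counts decline, and skip it wherever dots are already clear.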